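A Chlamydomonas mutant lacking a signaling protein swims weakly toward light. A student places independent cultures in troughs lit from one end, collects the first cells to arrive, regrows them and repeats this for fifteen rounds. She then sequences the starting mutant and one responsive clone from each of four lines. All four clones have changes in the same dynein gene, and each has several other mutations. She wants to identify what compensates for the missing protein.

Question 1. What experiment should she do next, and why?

She should take independent wild-type cultures through the same fifteen rounds and sequence clones from them. Medium, temperature, illumination, collection and regrowth should all match, and she should purify clones even if their behavior seems unchanged. Two selected wild-type clones and their unselected parent would bring her total to a reasonable eight genomes.

Collecting the first arrivals rewards any improvement in swimming or steering, including in normal cells. A clone can acquire such an improvement as well as a suppressor. The repeated dynein hits thus show selection without showing compensation. Only wild type that has raced through the troughs reveals what the procedure favors by itself.

Question 2. How should she analyze the genomes?

She should subtract each parent's variants from its descendants, including large deletions in the search, and compare the backgrounds gene by gene. If the dynein gene changes in both, even at different positions, it is probably an adaptation to the assay.

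She should then arrange the mutant-specific changes by pathway. Suppressors may occur in a different gene in every line, so a tally by gene would make them look like passengers. The best candidates converge on one process and should counteract the original defect. If the missing protein normally restrains a signal, for example, she should look for damage to that signal's activators.

Question 3. What would make her conclusion secure?

If the dynein gene remains ambiguous, she should examine it in more selected wild-type lines. A gene hit in a fraction f of lines escapes n controls with probability (1 − f)^n, which is 25% for two controls at f = 0.5.

She should also test whether the signaling defect is corrected. Finally, she should introduce the candidate and the dynein allele, separately and together, into the unselected mutant, put the dynein allele into wild type, and measure phototaxis before further selection. Until then she has only candidates, and the dynein change may still contribute to rescue.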